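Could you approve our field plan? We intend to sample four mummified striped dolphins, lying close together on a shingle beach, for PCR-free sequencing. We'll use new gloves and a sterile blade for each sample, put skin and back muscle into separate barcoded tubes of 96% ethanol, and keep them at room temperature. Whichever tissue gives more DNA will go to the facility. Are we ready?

Carryover between neighbouring animals is the obvious concern, but your changes of gloves and blades cover that. I am more interested in your letting quantity decide between an exposed material and a protected one. Weather can chop long molecules into short ones without removing much mass, so the richer source may also be the more damaged.

Your rule will usually pick skin, which probably suffers most from sun and weather. Concentration barely tracks integrity, so you could submit the shorter DNA believing it to be your best. Your muscle may not rescue you either, for a separate reason known only from experience: it can keep less well in room-temperature ethanol than in a freezer.

In mummified dolphins, frozen muscle can hold longer DNA than either of the samples you propose. Keep the ethanol for skin, but cut muscle deep from the back, below and behind the dorsal fin, and freeze it in plain bags at −20 °C. Take enough for several extractions, which should make up for its low and erratic yield. Findings differ among labs, so run both tissues on automated electrophoresis and compare their integrity with the facility's requirement before deciding which to send.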